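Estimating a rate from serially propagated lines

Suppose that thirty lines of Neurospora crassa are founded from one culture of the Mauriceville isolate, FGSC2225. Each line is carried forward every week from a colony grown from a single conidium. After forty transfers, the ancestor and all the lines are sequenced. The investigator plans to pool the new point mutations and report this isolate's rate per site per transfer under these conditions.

This isolate needs special handling when mutations are counted through a cross. It is largely deficient in repeat-induced point mutation (RIP), and a proficient mate does not restore the process. Its genome gains only a handful of mutations per sexual cycle, where a proficient genome gains over a hundred. In crosses, therefore, each parent is assessed separately, and Mauriceville is avoided both as a source of typical rates and as a host for duplications to be mutated.

These lines, however, pass only through conidia, which are asexual spores. RIP does not operate during vegetative growth in any strain, and there is no second parent to distort an average. The planned pooling is correct.

Call variants against the ancestor, and count each independent new mutation once. Determine how many sites can be scored reliably in each line, and check detection with simulated mutations. Then calculate the rate as m/(30 × 40 × L), where m is the total corrected count and L is the mean number of callable sites per line. Resample the lines to obtain a confidence interval, and report the result as Mauriceville's vegetative rate.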